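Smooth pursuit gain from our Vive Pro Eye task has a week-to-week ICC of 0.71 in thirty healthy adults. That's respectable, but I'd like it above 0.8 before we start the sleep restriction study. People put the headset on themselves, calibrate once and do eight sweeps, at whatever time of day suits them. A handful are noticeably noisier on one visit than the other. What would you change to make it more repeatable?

My first change would be to have an operator fit the headset and validate the calibration, followed by collecting more sweeps. A handful of people being noisy on just one visit points most strongly to fit or slippage.

In order of priority, I would do the following:

- Standardise the fit. Record each person's lens spacing and eyewear, and reproduce them. Let the headset warm up to reduce fogging, and fold its lower rubber flaps down when fitting over glasses, which can push them over the tracker's illuminators unnoticed. Validate on five targets, refitting if error exceeds about 1.5 degrees, and check again afterwards.
- Increase to 20 to 24 sweeps in short blocks, after a few practice sweeps. If all the error were independent sweep-to-sweep noise, doubling to sixteen would raise 0.71 to about 0.83. Day-to-day variation will make the real improvement smaller.
- Test each person at the same time, within an hour, with consistent sleep, caffeine and alcohol rules. Use the time planned for the sleep study, since alertness affects pursuit.
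- Fix the analysis in advance. Remove blinks, saccades, pursuit onset and reversals, then take the median gain across sweeps with enough valid data.

Your existing recordings can show which matters most. Compare data loss and fixation noise between the good and bad visits: worse values suggest fit or fog, though long eyelid closures suggest sleepiness. Then compare odd and even sweeps within sessions. Poor agreement means more sweeps should help, whereas good agreement points to differences between visits. A consistent shift at the second visit calls for a familiarisation session.

Repeat the week-apart test with the revised routine, using an absolute-agreement ICC. With thirty people, the interval around 0.71 is roughly 0.5 to 0.85, so crossing 0.8 will not itself prove an improvement. Track the within-person standard deviation too, since that determines your power to detect a sleep effect, and similar gains among healthy adults hold the ICC down. If it remains too large, average two sessions per condition. Keep reporting excluded sweeps during restriction, because discarding drowsy ones could hide the effect you want.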